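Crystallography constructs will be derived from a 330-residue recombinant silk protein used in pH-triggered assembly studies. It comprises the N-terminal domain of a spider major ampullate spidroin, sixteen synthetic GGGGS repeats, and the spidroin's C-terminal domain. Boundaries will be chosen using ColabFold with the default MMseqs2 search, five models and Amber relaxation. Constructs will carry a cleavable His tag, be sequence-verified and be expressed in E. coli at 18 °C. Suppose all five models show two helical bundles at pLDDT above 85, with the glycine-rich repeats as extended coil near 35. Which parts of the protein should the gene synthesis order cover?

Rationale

The first question is whether the low confidence in the repeats reflects disorder or merely a poor alignment. Synthetic sequences lack meaningful homologues, and real silk repeats can become ordered during assembly, so a score near 35 would not settle the matter alone. Here, however, the segment is eighty residues of GGGGS, a sequence used precisely because it stays flexible. It lacks the polyalanine blocks that form dragline crystallites and has no hydrophobic core. Prediction and chemistry agree, and retaining it would mainly add conformational heterogeneity.

A second consideration is whether the terminal domains need each other. Both are independently folding helical units, and each associates with another copy of itself. The N-terminal domain dimerizes on acidification, while the C-terminal domain forms a constitutive dimer, usually disulfide-linked. Joining them, even through a shortened linker, could let molecules chain into networks as the pH falls. That is useful for assembly studies but unhelpful for growing crystals.

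The single-chain models might also misrepresent helices that normally pack against a partner, particularly in the intertwined C-terminal dimer. This would matter if boundaries were trimmed tightly around the apparent bundle. The junctions with the synthetic repeats are known exactly, though, so the complete native domains can be retained without further modelling. Cytoplasmic expression is no serious obstacle either, since the C-terminal dimer associates noncovalently and its disulfide can form after lysis.

Finally, the domains must remain folded through days or weeks in a drop. Acid stabilizes the N-terminal dimer but can loosen the C-terminal fold and promote aggregation. That may make some acidic screening conditions unproductive, but ordinary screens span a wide pH range, and including the repeats would offer no protection.

The order should cover two separate constructs, the complete N-terminal domain and the complete C-terminal domain, each with its cleavable His tag and with all sixteen repeats omitted. Confidence in this division is high, although crystallization of any particular sequence remains an empirical matter.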